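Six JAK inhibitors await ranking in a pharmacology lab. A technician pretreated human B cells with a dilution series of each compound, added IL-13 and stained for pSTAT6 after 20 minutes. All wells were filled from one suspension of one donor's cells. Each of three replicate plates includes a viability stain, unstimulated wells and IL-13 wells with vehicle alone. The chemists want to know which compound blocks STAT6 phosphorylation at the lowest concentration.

The fluorescence in each well arises when IL-13 assembles its receptor, the associated JAKs phosphorylate STAT6, and a labeled antibody binds the product. A reading can therefore be written as M = B + A × f(c). Here B is background, A is the cells' uninhibited response, and f(c) is the fraction remaining at drug concentration c.

The term A includes signaling through full-length IL-13Rα1 and through any truncated isoform present. That matters when different people are ranked for B-cell function, because the truncated form varies among them and sustains pSTAT6 while dampening later responses. Such a ranking calls for next-day CD23 induction over an untreated culture.

Here, every well came from the same suspension, so the isoform mixture is the same for every compound. Phosphorylation is also the very event the chemists are asking about. The ordinary pSTAT6 analysis is appropriate, and it follows from solving for f(c).

1. Gate single, live B cells and take the median pSTAT6 fluorescence, M, in each well. Flag concentrations that reduce viability.
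2. Estimate B from the unstimulated wells on each plate.
3. Estimate A by subtracting B from that plate's IL-13 plus vehicle reading. Check that this window is large compared with the scatter between control wells.
4. Calculate f(c) = (M − B)/A for every drug well.
5. Fit a four-parameter logistic curve against log concentration for each compound. With complete inhibition, this reduces to f(c) = 1/[1 + (c/IC50)^h], where h is the Hill slope.
6. Confirm that the dilutions cover both plateaus, and extend the series if they do not.
7. Average log IC50 across the plates and rank from lowest to highest, reporting uncertainty and maximal inhibition. Leave compounds tied when the data cannot separate them.

The compound with the lowest IC50 is the most potent inhibitor of STAT6 phosphorylation under these conditions.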